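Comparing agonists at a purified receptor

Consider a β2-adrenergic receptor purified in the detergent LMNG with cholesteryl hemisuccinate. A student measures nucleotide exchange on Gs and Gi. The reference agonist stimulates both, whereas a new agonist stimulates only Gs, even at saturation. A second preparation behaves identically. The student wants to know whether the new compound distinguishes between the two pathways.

Repeat the comparison in a lipid bilayer before crediting the compound with selectivity. Divide one preparation, keeping half in detergent and transferring half into bicelles, for example 12% DMPC:CHAPSO at 2.8:1. Assay each G protein with no ligand and with each agonist at saturation. Use Dunnett's test to compare each response with the ligand-free value from its own environment.

This is necessary because a receptor in a micelle can lose a single response while otherwise appearing healthy. Cholesteryl hemisuccinate improves stability but does not supply a bilayer. Fresh preparations and positive controls cannot expose the problem, since they too are in detergent.

If the new agonist activates Gi in lipid, report an environment-dependent loss. If Gi remains unresponsive in lipid and in cells while the reference agonist works, selectivity is supported. With detergent measurements alone, name the detergent and say that the loss may reflect the absent bilayer. Evidence for this effect is narrow and its mechanism is unsettled, so each receptor needs its own test.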